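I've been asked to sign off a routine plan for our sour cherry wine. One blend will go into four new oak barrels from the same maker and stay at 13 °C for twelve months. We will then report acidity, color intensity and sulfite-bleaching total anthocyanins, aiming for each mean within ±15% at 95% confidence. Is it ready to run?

I notice that one sample size is serving three measures, and that one of them is computed by taking a reading away from another. Subtraction can cancel most of a signal without cancelling its variability. Enough samples for a direct reading may then be far too few for the computed one.

For our anthocyanins, I would be removing scaled sulfite-resistant color from total pigment color. If half the cherry pigment polymerizes during the year, I won't have much left. Four barrels could look alike and still disagree badly on this number, and I would find out a year too late to fill more.

Red grape wine of that age can show a between-barrel coefficient of variation (CV) of 30–50% by this assay, probably through that amplification, against 3% for color intensity. At 37%, my four barrels would give ±59%, and I would need about 26. I don't know that cherries behave likewise, but I can't promise ±15% without looking.

I'll hold my signature until we have sampled several barrels of comparable year-old cherry wine individually. Each sample will get sulfite bleaching plus the pH-differential assay or HPLC. Those two can give 3–10% in other grape wines, though the data are few and the discrepancy is unexplained. For each method I'll solve n = (t × CV/15)². If one delivers a CV around 10%, I'll specify it and approve the plan with five barrels.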